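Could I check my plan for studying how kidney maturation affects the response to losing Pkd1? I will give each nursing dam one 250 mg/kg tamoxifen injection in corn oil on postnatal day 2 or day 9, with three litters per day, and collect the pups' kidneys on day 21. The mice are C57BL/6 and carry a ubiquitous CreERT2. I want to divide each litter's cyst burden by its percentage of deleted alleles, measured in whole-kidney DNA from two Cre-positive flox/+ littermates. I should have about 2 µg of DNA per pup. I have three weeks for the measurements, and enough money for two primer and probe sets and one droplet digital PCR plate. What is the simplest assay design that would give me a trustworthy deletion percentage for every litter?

We have 2 × 3 = 6 litters and 6 × 2 = 12 reporter pups, so duplicates take 12 × 2 = 24 wells. Plate space and DNA are ample, and the real choice is what our two assays should count.

We could measure loss of the floxed exons against a reference, but the wild-type allele contributes too, so low deletion would be a small difference between large numbers. We could instead count deleted and intact floxed alleles. However, Cre releases the excised DNA as a circle, which may persist and register as intact in an assay lying within it. With less time and fewer divisions after day 9, we would risk an error that differs between our age groups.

Counting the new chromosomal junction against a reference outside the excised segment avoids both problems. Unequal amplification efficiency matters little provided positive droplets separate clearly. Cyst expansion should not distort our count either, because flox/+ kidneys should be essentially noncystic. Milk intake may vary, but our two pups will give a rough indication of that.

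So we should run one duplex, with a FAM assay across the recombined loxP junction and a HEX assay in nearby, unique Pkd1 sequence retained on both alleles, using about 50 ng per well. Each cell has two reference copies and one deletable allele, so our percentage is 100 × 2 × junction copies ÷ reference copies, averaged over the two pups. We should include Cre-negative floxed DNA to confirm that the junction assay stays silent.

I am fairly confident that we can get sound percentages within three weeks. We should still show cyst burden against deletion alongside the ratio, because dividing cannot correct for cysts having 21 − 2 = 19 days to grow in one group and 21 − 9 = 12 in the other.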